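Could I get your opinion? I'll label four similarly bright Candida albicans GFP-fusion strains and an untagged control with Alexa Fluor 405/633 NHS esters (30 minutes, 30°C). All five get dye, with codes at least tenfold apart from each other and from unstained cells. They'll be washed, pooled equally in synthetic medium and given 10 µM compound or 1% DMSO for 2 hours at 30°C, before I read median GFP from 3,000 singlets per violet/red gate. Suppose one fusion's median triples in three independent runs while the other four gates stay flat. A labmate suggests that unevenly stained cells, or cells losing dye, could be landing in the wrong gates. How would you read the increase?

Let's draw where the dye goes. NHS esters attach covalently, mostly to wall proteins. Over two hours at 30°C we expect roughly one division, with each mother keeping her labelled wall while her bud builds a new one. Mothers therefore keep their codes, and released daughters are nearly unstained. Because all five strains are dyed well above background, those daughters fall outside every gate.

Now let's size up your labmate's concern. Uneven staining could push a few cells across a tenfold gap, but a few percent of strays barely move a median. To triple it, we would need something approaching half the gate to be intruders, and they would have to be much brighter than the residents. Our fusions start similarly bright and the other gates stay flat, so we have no plausible source for them.

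Could the compound add green fluorescence or enlarge the cells? We would expect either to shift other gates too, and the untagged control and three other fusions haven't moved.

We can read this as a real, roughly threefold, compound-induced rise in that fusion's GFP signal, most likely reflecting more fusion protein per cell. It describes the originally labelled cells and their attached buds, and misgating is not a credible explanation.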